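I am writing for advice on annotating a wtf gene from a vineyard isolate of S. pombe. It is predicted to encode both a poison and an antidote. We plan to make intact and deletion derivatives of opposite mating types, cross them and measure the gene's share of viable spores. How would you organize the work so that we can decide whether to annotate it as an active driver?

Sequence the gene's closest antidote-only paralogs in both finished parents before you cross them. Descent from one isolate does not guarantee matching wtf genes. Among L972-derived lab stocks, some carry the spontaneous allele wtf18-2, which takes wtf13 from nearly nine tenths of viable spores to about half when both parents have it. Deleting it brings drive back. It remains unsettled whether such alleles affect other natural drivers, so use this as your starting approach and let the crosses check it.

Choose candidates by protein similarity to your predicted poison, including imperfect matches. Amplify them and the target with unique flanking primers, and Sanger-sequence them completely. Compare them with your isolate's reference sequence and the target, concentrating on shared tracts, repeat numbers and C-terminal residues in the last exon.

Resemblance alone does not prove suppression, so remove any suspect from both parents and see whether transmission increases. If it remains near half, another gene could still be masking drive. Expression from ade6 in S. kambucha reveals wtf13 drive, so make that your next test, with an empty-vector control, before assigning an annotation.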